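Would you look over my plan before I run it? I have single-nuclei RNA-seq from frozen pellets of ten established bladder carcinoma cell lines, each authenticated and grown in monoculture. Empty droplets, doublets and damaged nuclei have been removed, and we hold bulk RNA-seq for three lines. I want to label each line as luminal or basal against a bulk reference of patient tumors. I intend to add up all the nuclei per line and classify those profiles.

A quick sum of all nuclei can mislabel a surgical specimen, because fibroblasts, immune cells and normal epithelium may be recovered out of proportion to their bulk RNA. The profile then shifts toward references containing similar normal cells, which is why tissue samples are usually better represented by their neoplastic nuclei. Your samples are carcinoma monocultures, so those cells are absent and your plan is sound.

Add the raw counts from every retained nucleus in each line. There is no need for copy-number filtering or a second, purified profile. Bring the totals onto the reference's log-scale distribution by quantile normalization, and correct platform effects without integrating away differences between lines. Use the genes that defined the reference classes, center them the same way, project into the existing embedding and label each line from the surrounding tumors.

Success in matching nuclear profiles to bulk classes varies among labs. Confirm that your three bulk profiles give the same answers, and check that luminal calls express GATA3 and FOXA1 while basal calls express KRT5 and KRT14.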